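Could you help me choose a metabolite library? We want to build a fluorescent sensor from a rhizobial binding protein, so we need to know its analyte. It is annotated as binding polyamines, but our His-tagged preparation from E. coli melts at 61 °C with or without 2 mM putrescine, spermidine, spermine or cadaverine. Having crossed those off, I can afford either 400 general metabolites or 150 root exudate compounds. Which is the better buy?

Binding proteins can emerge from purification still holding a host metabolite, and E. coli is rich in polyamines. Your four candidates are therefore still in play. You might expect 2 mM to show through anyway, yet a real ligand can go from no effect to roughly 10 °C of stabilisation once the protein is stripped. Hold the order for a week.

First, put the protein through four well-stirred dialysis baths and rerun the same polyamines, using 30 µM protein. This is the experiment that decides your purchase.

If it is negative, denature in 6 M guanidine hydrochloride, refold over two dialyses, filter, check for a cooperative transition and try again. Buy the broader library only if that also fails.

Confirm anything shifting by about 2 °C or more with titration calorimetry, since shift size will not give your sensor's working range. If stoichiometry is far below one, dialyse further and see whether it improves.

Nobody knows how often this explains results like yours, but mass spectrometry could reveal a polyamine in your present stock.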